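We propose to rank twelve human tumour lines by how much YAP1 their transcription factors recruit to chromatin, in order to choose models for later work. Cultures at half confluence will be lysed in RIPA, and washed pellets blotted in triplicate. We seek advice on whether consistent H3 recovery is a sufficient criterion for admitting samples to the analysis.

**Review.** This criterion lets a robust component vouch for a fragile one, although processing removes fragile material first. Filtered baculovirus concentrates, for example, still deliver genes but can lose their protein cargo, probably through envelope damage. Your samples could similarly pass on H3 after shedding YAP1, making strong binders rank low.

Experience of such loss is inexplicably mixed, so please pilot two lines. Ordinary fractionation would suffice for ranking nuclear localization, with imaging as confirmation. For chromatin binding, treat intact cells with the cleavable crosslinker DSP (1 mM, 30 minutes), quench with Tris, extract with 6 M guanidine, and reduce the rinsed pellets. Measure washout against uncrosslinked dishes, and add actin depletion and agreement with immunofluorescence to your criteria.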